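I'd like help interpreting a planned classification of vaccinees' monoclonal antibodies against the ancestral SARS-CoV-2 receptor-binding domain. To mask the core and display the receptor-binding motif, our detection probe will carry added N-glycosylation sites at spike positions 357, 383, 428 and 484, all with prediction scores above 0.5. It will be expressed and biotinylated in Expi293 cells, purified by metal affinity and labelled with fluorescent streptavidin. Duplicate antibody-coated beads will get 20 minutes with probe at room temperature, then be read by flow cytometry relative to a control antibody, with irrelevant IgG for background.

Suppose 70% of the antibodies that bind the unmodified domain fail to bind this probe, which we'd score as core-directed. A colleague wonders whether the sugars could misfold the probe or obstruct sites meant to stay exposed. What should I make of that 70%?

I start with what glycan masking relies on. It works on antigens where the surface to be hidden is separate enough from the surface of interest that bulky sugars can cover one and leave the other intact. Only then does lost binding locate an epitope in the masked region. Does this probe meet that condition?

The receptor-binding motif spans approximately residues 438 to 506. Positions 357, 383 and 428 lie in the core, but 484 lies within the motif itself and is a major contact for many vaccine-elicited antibodies. Adding a site there replaces that contact and attaches a sugar that can obstruct its neighbours. The required sequon also changes residue 486, another common contact, so even incomplete glycosylation would not restore the native surface. Antibodies using this ridge are common enough that I would expect a substantial classification error.

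Misfolding could add further losses. Prediction scores concern glycosylation, and metal affinity purification selects for the tag, so neither establishes folding. Still, this domain often tolerates surface glycans, and secretion provides some quality control, making global misfolding my lesser concern. A control antibody binding away from 484 could look entirely normal despite the local obstruction.

I would therefore read the 70% as antibodies sensitive to the four modifications, comprising true core binders and misclassified motif binders. It probably overstates the core-directed share, and these data cannot say by how much. Your colleague is right about obstruction. I would remake the probe with the native sequence around 484, retaining only the core glycans, and confirm binding to ACE2 and several mapped motif antibodies, along with loss of known core binders. Then I would retest the negatives, using competition with mapped antibodies on the unmodified domain to support the assignments.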